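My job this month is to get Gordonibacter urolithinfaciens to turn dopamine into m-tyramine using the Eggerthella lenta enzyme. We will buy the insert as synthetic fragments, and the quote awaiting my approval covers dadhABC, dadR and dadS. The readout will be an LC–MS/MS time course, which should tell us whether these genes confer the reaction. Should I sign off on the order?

That order would buy me an inactive construct. The enzyme needs its own accessory genes in Gordonibacter, and losing even one of dadhD–H stops the reaction. I can't economize by annotation either, since the helicase-domain gene and the hypothetical gene are both essential. Starting small would only mean paying for a second round of cloning.

The full cluster does work in this host, and I'll follow its m-tyramine production next to the donor and empty vector. I'm sending the quote back to have it cover dadhA–I plus dadR and dadS.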